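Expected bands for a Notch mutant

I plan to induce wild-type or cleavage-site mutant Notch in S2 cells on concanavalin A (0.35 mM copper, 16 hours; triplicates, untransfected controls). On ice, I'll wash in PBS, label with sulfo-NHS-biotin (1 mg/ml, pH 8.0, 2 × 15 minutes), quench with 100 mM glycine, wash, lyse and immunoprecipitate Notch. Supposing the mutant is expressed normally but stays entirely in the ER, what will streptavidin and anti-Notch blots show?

Your prediction depends on the biotin reagent staying outside, so consider first whether anything makes the cells leaky. S2 cells routinely tolerate 0.35 mM copper overnight, and half an hour at pH 8.0 on ice is mild. The sulfonated reagent crosses intact membranes poorly, the cold stops endocytosis, and glycine consumes the remaining ester before lysis. A few dead cells could contribute a trace of labelled ER Notch, but a signal rivalling wild type would probably need substantial damage, which nothing here should cause. Checking that an ER protein such as BiP stays unbiotinylated would confirm this.

Concanavalin A does more than hold the cells down. It will be biotinylated too, and some could bind the high-mannose glycans of ER Notch after lysis and follow it into the immunoprecipitate. On a denaturing gel, however, it runs at about 26 kDa and below, so it cannot pass for Notch. Because you precipitate Notch and then detect biotin on the blot, a signal at Notch's size reflects label on that polypeptide.

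The PBS, if calcium-free, could loosen the calcium-dependent Notch heterodimer and shed some wild-type ectodomain. Without a chelator and on ice, that loss should be far too small to erase the wild-type signal.

You should therefore see Notch on the streptavidin blot for wild type, and none, or at most a trace, for the mutant. The wild-type signal should be high on the gel, from full-length protein near 300 kDa and any processed ectodomain, possibly with a weaker transmembrane fragment at roughly 110 to 120 kDa. Anti-Notch, assuming an intracellular-domain antibody, will show comparable full-length bands for both, with the processed fragment, to the extent that it forms, in wild type only. Untransfected S2 cells should show essentially no Notch on either blot. That pattern means the mutant is made but absent from the surface.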